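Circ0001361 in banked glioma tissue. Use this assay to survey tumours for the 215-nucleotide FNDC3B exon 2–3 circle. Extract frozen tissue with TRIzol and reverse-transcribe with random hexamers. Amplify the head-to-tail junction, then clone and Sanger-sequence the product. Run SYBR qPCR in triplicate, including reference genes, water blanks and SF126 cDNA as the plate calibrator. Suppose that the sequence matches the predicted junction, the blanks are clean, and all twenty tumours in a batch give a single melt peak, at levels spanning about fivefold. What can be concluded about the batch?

I start with what the sequence shows, which is that the end of exon 3 is joined to the start of exon 2. Back-splicing makes that junction, but I wonder whether rearranged tumour DNA could too. A tandem duplication would almost always break within the introns, so contaminating DNA would not give a short product with an exact exon-to-exon join. The duplicated gene could be transcribed and spliced into a linear RNA with that join. To explain this batch, though, twenty independent tumours would each need a duplication of the same two exons, as would SF126 if it amplifies the same product. That is far less likely than ordinary back-splicing, and even one rearranged tumour would barely alter the survey.

I also consider the reverse transcriptase. Template switching can invent junctions, but it is unlikely to land precisely on both splice sites and yield one consistent product. The enzyme can also travel repeatedly around a 215-nucleotide circle, inflating the apparent copy number. That should affect tumours and calibrator similarly, so it largely cancels in relative measurements and is unlikely to create a fivefold spread, which is about 2.3 cycles.

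I would conclude that all twenty tumours express the FNDC3B exon 2–3 back-splice junction, best read as circ0001361, with relative levels spanning about fivefold after normalisation to the reference genes. RNase R resistance would add direct evidence of circularity, but I would not hold up a survey of a known circle for it. The values are relative to SF126, so they do not say whether levels exceed those in normal brain.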